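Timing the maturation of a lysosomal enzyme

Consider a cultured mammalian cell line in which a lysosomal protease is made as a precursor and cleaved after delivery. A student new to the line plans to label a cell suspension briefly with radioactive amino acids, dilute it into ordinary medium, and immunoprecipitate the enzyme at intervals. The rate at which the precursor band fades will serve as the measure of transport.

The first task is to find out whether dilution really ends the labeling. Divide one pulsed suspension three ways. Dilute one portion, dilute another with cycloheximide (typically 10–100 µg/mL final), and wash the third into medium with an excess of the unlabeled amino acids. At 0, 10, 20, 30 and 60 minutes, measure acid-precipitable radioactivity and all forms of the enzyme in cells plus medium. Continue sampling to compare later decay.

The precaution comes from certain insect-stage trypanosome lines used to silence ER export proteins. Their labeled reporter keeps increasing for some 30 minutes after dilution, obscuring precursor loss, and cycloheximide given as the chase begins removes the problem. If, as seems likely, persistent translation of labeled protein is responsible, other cells could behave similarly. Yet if halting translation disturbs trafficking in the student's cells, the drug would bring an error of its own.

The student should therefore retain plain dilution when neither measurement rises. Otherwise, the student should adopt, for all cultures, a treatment that abolishes the rise and leaves later decay unchanged.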